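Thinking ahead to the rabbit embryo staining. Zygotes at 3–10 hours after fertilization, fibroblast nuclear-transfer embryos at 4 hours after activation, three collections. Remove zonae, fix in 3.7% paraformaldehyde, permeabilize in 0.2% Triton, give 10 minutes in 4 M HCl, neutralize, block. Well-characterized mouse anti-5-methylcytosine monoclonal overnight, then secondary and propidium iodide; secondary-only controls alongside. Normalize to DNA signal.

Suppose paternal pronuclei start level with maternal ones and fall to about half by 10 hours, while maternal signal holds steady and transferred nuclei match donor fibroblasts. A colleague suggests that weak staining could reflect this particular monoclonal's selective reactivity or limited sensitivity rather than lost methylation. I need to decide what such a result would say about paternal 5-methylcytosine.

I start with what the antibody would have to do for my colleague to be right. It stains both pronuclei equally at first, then gives half the paternal signal while the maternal pronucleus in the same egg stays steady. Limited sensitivity is a fixed property, so it cannot create that change by itself. Sequence preference is also a poor explanation, because the paternal sequence hasn't changed. Selectivity for 5-methylcytosine over its oxidized forms would mean that the antibody is correctly reporting a loss.

Could paternal DNA instead become harder to reach? Masking would have to hide half the sites, selectively and progressively, despite 4 M acid. The paternal chromatin is decondensing over this period, and the maternal and transferred nuclei stain well in egg cytoplasm. That doesn't strictly exclude masking, but I think it is the less likely explanation.

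I also consider dilution. DNA normalization largely handles pronuclear swelling, while replication without maintenance methylation could halve the signal per unit of DNA. Both pronuclei replicate, though, so steady maternal signal would still imply different handling of the paternal genome.

I would take the result as a real, partial loss of paternal 5-methylcytosine relative to DNA by 10 hours, with no comparable loss in transferred nuclei by 4 hours. I wouldn't repeat the study just to change the monoclonal. The halving is approximate, because immunofluorescence is semiquantitative, and it doesn't tell me whether the mark was removed, diluted or oxidized to 5-hydroxymethylcytosine.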